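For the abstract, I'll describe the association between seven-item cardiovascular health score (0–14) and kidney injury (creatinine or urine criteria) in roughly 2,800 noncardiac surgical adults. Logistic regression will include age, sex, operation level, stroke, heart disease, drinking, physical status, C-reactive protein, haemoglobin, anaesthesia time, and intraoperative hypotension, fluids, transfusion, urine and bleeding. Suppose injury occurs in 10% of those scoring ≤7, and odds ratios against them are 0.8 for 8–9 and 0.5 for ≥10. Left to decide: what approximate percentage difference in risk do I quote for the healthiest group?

An odds ratio overstates a risk reduction when the outcome is common, so it is worth converting yours. A 10% risk corresponds to odds of 0.111. Halving those gives 0.056, or a risk of 5.3%, so the risk ratio is about 0.53. The reduction is therefore 47% in risk against 50% in odds, a small gap beside the sampling uncertainty from roughly 200 events. The middle group works out at about 8.2%, or 18% lower.

Background differences could survive adjustment, since low scorers will tend to be older and sicker, and baseline kidney function isn't in your model. However, you already cover the main demographic, comorbidity and surgical differences, and roughly 200 events can reasonably support about 20 coefficients. To explain the whole association, a remaining confounder would need risk ratios of roughly three with both score group and injury, beyond those covariates. Some shift in the estimate is plausible, but its disappearance is unlikely, and you are claiming only an association.

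Intraoperative hypotension and urine output may also lie on the pathway to injury, and urine output is related to your outcome definition. Adjusting for them could remove part of the association, but a few hours of intraoperative urine output only loosely predict postoperative injury, so I would expect a modest effect. It doesn't alter how you describe this model's result.

Quote approximately 47% lower risk, or roughly half the risk. You could write: "Compared with scores of ≤7, scores of ≥10 were associated with an approximately 47% lower adjusted risk of postoperative kidney injury (adjusted odds ratio 0.50), corresponding to about 5.3% versus 10%." Add the confidence interval, and describe the absolute difference as about five percentage points.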